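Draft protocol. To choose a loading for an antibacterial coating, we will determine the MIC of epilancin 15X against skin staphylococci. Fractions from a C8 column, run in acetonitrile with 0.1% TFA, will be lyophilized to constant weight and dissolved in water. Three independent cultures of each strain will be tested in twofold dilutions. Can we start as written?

Comments. Acetonitrile carryover might seem a risk, but drying to constant weight deals with it. The step to question is treating a dry, charged product as free of every solvent component. Ionic additives can remain as part of the solid, and the assay then reports on the combination.

Epilancin 15X retains trifluoroacetate in this way, and for reasons still unexplained it then gives much higher MICs. You would overestimate how much peptide inhibition requires, and might reject the coating as too costly.

Trifluoroacetate has to come out even at levels that the bacteria would not notice. Insert these steps after the first drying.

1. Redissolve the peptide in 2 mM HCl. Much stronger acid can damage its dehydroamino acids.
2. Freeze it in liquid nitrogen and dry it overnight on the lyophilizer.
3. Complete at least three rounds, using fresh acid each time.
4. Only now dissolve it in sterile water, measure the concentration and begin the MICs.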